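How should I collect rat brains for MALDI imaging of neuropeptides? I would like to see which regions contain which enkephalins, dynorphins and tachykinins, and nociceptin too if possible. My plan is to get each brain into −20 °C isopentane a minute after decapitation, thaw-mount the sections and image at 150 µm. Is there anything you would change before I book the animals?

Your maps would show blanks where the living brain had peptide. With that preparation nociceptin goes undetected, and some proenkephalin peptides disappear from the caudate-putamen while still showing in the globus pallidus. Despite your speed, many intact peptides give only a half to a sixth of their signal in heat-stabilized tissue, and their fragments are about two to ten times stronger.

Are peptidases cutting them up after death? Most likely, yes, though heat may also help by changing extraction or ionization. Cold merely pauses enzymes, whereas 95 °C denatures most of them for good.

One workable routine is to put the whole fresh brain in a conductive heat stabilizer, evacuate the holder and start a minimal-compression program one minute after decapitation. Store it at −80 °C. Wash 12 µm sections for 35 seconds in 45 mL of chloroform, then apply 25 mg/mL 2,5-dihydroxybenzoic acid in 50% acetonitrile with 0.2% trifluoroacetic acid.

If you cannot get a stabilizer, report fragment-to-parent ratios and never treat a blank as absence. Otherwise, heat every brain to 95 °C before it is frozen.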